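When you set an acidic collagen solution directly into soft gels with the crosslinkers EDC and NHS, the familiar NHS:EDC molar ratios of 0.5 and 1 give you less control over stiffness than a ratio of 0.1. At those higher ratios, the stiffness range is narrower and the response to crosslinker is no longer linear, so a graded series is harder to make. This happens with tilapia skin collagen, and the reason is unknown. Watch for it whenever you borrow a standard coupling recipe to tune a protein gel's stiffness by crosslinker dose.

Hold NHS:EDC at 0.1 and vary EDC from 22 to 100 mM, with NHS from 2.2 to 10 mM, all as final concentrations. With 0.3 wt% collagen, this gives a storage modulus of about 150 Pa at 22 mM EDC, 800 Pa at 50 mM and 1,500 Pa at 100 mM. Keep the NHS in, because gels without it are two to three times softer.

A dose series starting at a few millimolar wastes its lowest points. At a ratio of 0.1, 10 mM EDC gives a thin, unstable gel, while 20 to 200 mM gives stable ones. Going above 100 mM adds little, as stiffness levels off near 1,650 Pa at 150 to 200 mM without falling.

A workable way to cast the gels is to mix ice-cold acidic collagen with ice-cold EDC, NHS and NaCl in water, without neutralizing buffer. Let them set overnight at 25 °C, then wash six times in PBS for 40 minutes each. These gels set through chemical crosslinking, with no detectable fibril assembly.

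The best ratio and the stiffness values may differ with another collagen lot, species or concentration, another protein, or a different salt level or pH. Before committing to a series, cast triplicate gels from your own material at 22, 50 and 100 mM EDC with the ratio at 0.1. Measure them by rheometry at 37 °C after 24 hours, checking that the storage modulus stays above the loss modulus.

If your gels are stable and near the values above, use these doses. Otherwise, choose doses from your own curve, and retest the ratio and collagen concentration if the range falls short.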